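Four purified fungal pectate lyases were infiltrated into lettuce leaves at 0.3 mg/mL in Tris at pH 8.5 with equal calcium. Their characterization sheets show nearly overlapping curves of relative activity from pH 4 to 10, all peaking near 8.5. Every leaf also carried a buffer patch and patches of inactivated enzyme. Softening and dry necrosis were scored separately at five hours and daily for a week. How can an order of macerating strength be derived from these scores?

Begin with what produces a soft patch. The enzyme cuts pectin between cells, and softening grows with the number of cuts. Before the response saturates, the cuts made by enzyme i are roughly

D(i) = c × t × k(i) × f(i, pH),

where c is concentration, t is time, k is the enzyme's effectiveness in tissue at its optimum, and f is the fraction of that activity retained at the working pH. At equal dose and time,

D(A)/D(B) = [k(A)/k(B)] × [f(A, pH)/f(B, pH)].

The first ratio is the one we want. When optima differ, the second can overwhelm it, and each enzyme needs its own optimal buffer and matching control.

Here the four curves coincide and the buffer sits at their peak. Every f is close to one, so the second ratio drops out and the existing comparison stands.

Judge each patch against the buffer patch on its leaf, and confirm that inactivated enzyme left the tissue firm. Order the enzymes by onset and extent of softening across leaves, diluting any that tie at the maximum. Report that order at pH 8.5.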